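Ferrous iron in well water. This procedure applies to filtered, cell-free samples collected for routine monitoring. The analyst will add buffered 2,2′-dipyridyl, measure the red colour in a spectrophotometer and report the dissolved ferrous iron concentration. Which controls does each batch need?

1. Use ordinary blanks and standards. Dipyridyl needs extra checking in bacterial radical tests, where labs disagree and it can increase probe signal and killing, as in aerobic SM10-treated E. coli. These samples involve neither cells nor a radical probe.
2. Add reagent promptly, because air oxidises ferrous iron.
3. Read near 522 nm, correcting for reagent and sample blanks to remove background colour.
4. Calibrate with fresh ferrous standards to convert absorbance to concentration, and report samples that fall within their range.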